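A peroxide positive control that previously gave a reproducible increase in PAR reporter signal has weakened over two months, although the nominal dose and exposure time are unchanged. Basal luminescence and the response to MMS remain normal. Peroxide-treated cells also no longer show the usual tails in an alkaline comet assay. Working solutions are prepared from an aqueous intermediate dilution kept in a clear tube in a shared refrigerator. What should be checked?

Check the peroxide first, because the intermediate dilution has almost certainly decomposed. Dilute peroxide loses strength with light and trace metal contamination. The normal MMS response shows that the reporter works, while the missing comet tails independently indicate that the cells are receiving less damage.

Compare the old intermediate with a fresh dilution from the concentrated stock at the same nominal dose, including a newly opened bottle if possible. If only the new bottle works, replace the stock too. For a quicker check, measure absorbance at 240 nm in a quartz cuvette against water. With an extinction coefficient of 43.6 per molar per centimetre, a 1:1,000 dilution of 30% stock should read about 0.43.

If verified peroxide still performs poorly, check whether the medium now contains pyruvate or the cell density has increased, since both speed peroxide removal. Treating a fixed number of cells in pyruvate-free medium or HBSS should resolve that.

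From now on, keep the concentrate dark and refrigerated, make dilutions in clean water just before use, and discard the leftovers. Flag the past two months of peroxide experiments, as their actual doses are uncertain.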